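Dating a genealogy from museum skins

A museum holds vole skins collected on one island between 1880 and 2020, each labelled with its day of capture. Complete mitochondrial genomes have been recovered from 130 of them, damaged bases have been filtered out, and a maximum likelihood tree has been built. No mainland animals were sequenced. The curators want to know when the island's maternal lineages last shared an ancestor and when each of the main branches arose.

The most consequential choice is how this tree gets its root. It is tempting to take the position giving the best regression of root-to-tip distance on date, as TreeTime does, or as rtt does before node.dating. However, regression treats related specimens as independent and can pick the wrong root even under a perfect clock. Branches are then given durations that conflict with their substitution counts. Expect roughly a fifth to two fifths of such analyses to fail diagnostics, against about one in twenty or fewer when root and dates are fitted together.

Use regression only to explore temporal signal, since a high R² validates neither root nor clock. Then date the tree in BactDating, treedater or LSD with root search enabled. For BactDating, multiply per-site branch lengths by the alignment length and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Next, run a posterior predictive check in DiagnoDating. Simulate substitutions on the dated tree and compare simulated with observed branch lengths by their mean, variance, maximum and internal share of total length. Correct for the false discovery rate.

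Check residuals on posterior trees, because a point estimate makes them too narrow. If you have only a point estimate, multiply its durations by the rate and run BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed. For each branch with l observed substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value across trees.

If the joint fit fails, inspect extreme branches and consider rate variation, population structure, weak temporal signal or, where plausible, recombination. Passing does not prove the dates correct. The frequencies above rest on simple simulations and do not measure date errors, so compare root placements and dates on your own material.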